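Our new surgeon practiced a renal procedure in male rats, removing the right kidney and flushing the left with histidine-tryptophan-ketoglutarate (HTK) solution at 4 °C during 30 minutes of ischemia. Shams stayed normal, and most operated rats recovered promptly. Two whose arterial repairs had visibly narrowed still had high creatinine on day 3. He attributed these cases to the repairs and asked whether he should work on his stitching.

Blaming technique is the usual response, and it can mislead when the flush is cold saline. At either 4 or 15 °C, saline can injure a kidney more, and for longer, than brief warm clamping does. Findings on that vary among laboratories, so saline users should check against a preservation solution.

These kidneys, however, received HTK at 4 °C, which is already the less injurious choice at its best temperature. His reading is reasonable. He should keep the flush, practice the repair, and confirm good blood flow after unclamping.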